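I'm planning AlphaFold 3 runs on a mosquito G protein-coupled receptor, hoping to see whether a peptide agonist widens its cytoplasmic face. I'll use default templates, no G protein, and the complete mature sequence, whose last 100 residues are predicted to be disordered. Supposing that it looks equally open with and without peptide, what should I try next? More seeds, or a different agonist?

**Best answer:** Look first at whether your control contains its own means of activation. An addition seems ineffective whenever something already present produces the same outcome. Neurophysiologists meet this in snail ganglia, where the tissue's own nitric oxide masks the effect of an applied donor until synthesis is inhibited.

Your candidate is the long tail. By standing in for a G protein, it could hold both sets of models open, and you would dismiss a perfectly good agonist. That's an extrapolation from thin evidence on one receptor, so display the tails and see where they go.

AlphaFold 3 can bury a disordered C-terminus in the receptor's own effector pocket, and low pLDDT doesn't make that harmless. Deleting coordinates comes too late. Shorten the submitted sequence to just beyond helix 8 and rerun both conditions, with 20 seeds of five models each. Persistent opening could reflect training bias, but if the tail was the cause, the peptide-free ensemble should now narrow.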